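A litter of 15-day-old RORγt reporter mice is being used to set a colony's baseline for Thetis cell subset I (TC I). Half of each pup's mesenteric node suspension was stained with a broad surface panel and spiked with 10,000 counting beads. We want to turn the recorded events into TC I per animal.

Suppose a pup has N cells of this subset and we acquire b beads. The file then contains E = N × 0.5 × b/10,000 TC I events.

A reporter gate retains only pE, where p is the fraction bright enough to detect. Because TC I express little RORγt, p is only slightly above one half here, and it can shift. Fate mapping misses most of the remainder.

We must therefore obtain E directly. Count all live, single CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ events, ignoring RORγt. Rearranging gives N = E × (10,000/b) ÷ 0.5.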